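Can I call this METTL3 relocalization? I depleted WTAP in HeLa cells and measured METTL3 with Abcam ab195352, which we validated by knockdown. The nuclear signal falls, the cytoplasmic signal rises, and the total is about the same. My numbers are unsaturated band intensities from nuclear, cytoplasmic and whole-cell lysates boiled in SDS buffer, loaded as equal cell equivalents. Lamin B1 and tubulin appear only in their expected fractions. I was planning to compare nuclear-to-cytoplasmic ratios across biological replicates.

**Best answer:** Dividing nuclear by cytoplasmic signal is standard, and it misleads when an antibody overlooks one pool. That happens with ab195352 in immunofluorescence, where it shows little cytoplasmic METTL3 despite passing knockdown validation. Your samples, however, were boiled in SDS, and on denaturing blots this antibody detects both pools. Keep it and go ahead. Subtract local background from each band, divide nuclear by cytoplasmic intensity, and compare conditions across replicates. With clean fractions and a steady total, a reproducible drop supports redistribution toward the cytoplasm.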